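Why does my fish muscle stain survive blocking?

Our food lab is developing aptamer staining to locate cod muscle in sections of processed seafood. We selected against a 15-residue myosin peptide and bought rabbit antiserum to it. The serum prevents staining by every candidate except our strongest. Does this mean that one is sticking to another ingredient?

It may still be binding myosin, since antibodies can favour one end of such a peptide and leave the other available. Offer the aptamer washed protein A beads carrying your antibodies, with and without captured peptide, and measure retained DNA by qPCR. Peptide-dependent recovery, absent for a blocked candidate, points to a second epitope. Next, stain sections using 250 nM aptamer premixed with 12.5 µM soluble recombinant target. Fading supports specificity, provided an unrelated aptamer's staining survives the same treatment. Neither test completely excludes additional binding partners.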